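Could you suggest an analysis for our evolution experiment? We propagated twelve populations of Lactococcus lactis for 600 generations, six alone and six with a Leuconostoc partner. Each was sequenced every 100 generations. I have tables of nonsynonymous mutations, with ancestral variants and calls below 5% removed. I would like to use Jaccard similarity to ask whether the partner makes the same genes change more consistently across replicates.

Run the comparison with and without mutations detected at only one time point. Jaccard similarity is shared genes divided by genes mutated in either population, so fleeting variants or miscalls private to one culture inflate only the denominator. Whichever treatment has more will look less repeatable. Your 5% cutoff admits brief spikes, and chance overlap is too small for its subtraction to help.

1. Within each population, count each mutation's detections before grouping by gene.
2. Make one gene list from everything and another from mutations seen at least twice, fixed or not.
3. Check whether the number of genes lost tracks the partner, depth or batch.
4. For each version, calculate the treatment difference in mean within-treatment similarity. Test it by shuffling the twelve population labels, since pairs are not independent.
5. Repeat after restoring high-frequency mutations first seen at generation 600, which could not recur.

Report both versions, using the persistent lists for claims about lasting change. If the gap approaches zero and the less similar treatment lost more genes, transients probably explain it.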